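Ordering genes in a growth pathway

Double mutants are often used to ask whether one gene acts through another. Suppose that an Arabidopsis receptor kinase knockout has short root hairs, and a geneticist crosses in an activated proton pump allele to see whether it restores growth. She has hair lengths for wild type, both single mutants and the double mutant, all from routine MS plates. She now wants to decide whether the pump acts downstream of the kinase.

A rescue test requires conditions in which rescue can be seen. Routine plates, with 0.5 g/L MES, cannot absorb all the acid released by roots with activated pumps. External pH falls and hair growth ends early. The double mutant may therefore stay short even if the pump compensates for the missing kinase. Indeed, the pump allele alone can rank below wild type in weak buffer and above it in strong buffer.

All four genotypes should be grown concurrently on routine medium and on medium with 10 mM MES (1.95 g/L anhydrous), both at pH 5.7 and ideally with equal potassium. Several hundred hairs per group are measured at a common age, with seedlings or plates serving as replicates.

For each medium, two contrasts are calculated: pump mutant minus wild type, and double mutant minus kinase knockout. Each is tested for an interaction with buffer. Rescue that emerges only at 10 mM suggests that acidification had concealed it. Such rescue is compatible with a downstream pump, although a parallel pathway remains possible.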